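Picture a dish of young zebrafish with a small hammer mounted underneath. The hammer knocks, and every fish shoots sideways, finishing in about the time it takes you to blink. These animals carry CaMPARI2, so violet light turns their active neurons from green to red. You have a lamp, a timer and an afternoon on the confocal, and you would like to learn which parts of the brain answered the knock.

The best moment to convert this protein comes long after the behavior it records. Think half to three quarters of a second after the knock. We suspect that calcium takes time to accumulate and the sensor takes time to change state. Chase the movement with a flash at a quarter second, and you get paler maps that vary more between animals.

So knock, wait 750 milliseconds, and then give 250 milliseconds of 405-nanometer light, at around 1.1 watts per square centimeter. Do that a hundred times, leaving 45 seconds between knocks. Your comparison fish get everything the same, except that their flash ends as the hammer strikes.

Now align the brains to an atlas. In each region, take red over green, divide by the comparison group's median, and take the base-two logarithm. A score of one means a doubling.

Should you take my delay on faith? No, because labs don't all agree. Try 250, 500, 750 and 1,000 milliseconds, and see which gives strong, repeatable labeling in the known hearing and escape centers.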